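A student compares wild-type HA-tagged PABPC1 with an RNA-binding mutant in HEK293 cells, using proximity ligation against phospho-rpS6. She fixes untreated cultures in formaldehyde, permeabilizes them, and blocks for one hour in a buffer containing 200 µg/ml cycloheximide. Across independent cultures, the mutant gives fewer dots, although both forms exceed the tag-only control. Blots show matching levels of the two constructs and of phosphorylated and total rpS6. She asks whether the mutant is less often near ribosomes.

Proximity dots record which molecules were neighbors at the moment of fixation.

**Question 1. When can an elongation inhibitor distort that record?**

It can do so when given to living cells. Emetine, or cycloheximide at a high dose for a long time, can lower the signal of a regulator that needs active translation. Phosphorylation of eIF2α, which marks initiation arrest, can accompany the loss.

**Question 2. Does her hour in cycloheximide raise this concern?**

It does not, because the cells were already fixed. Translation had ended and the proteins were crosslinked before the drug arrived. She has no reason to titrate it or repeat the experiment with a gentler dose.

**Question 3. How should she analyze and read the counts?**

She should count dots per cell with identical settings, calculate (mutant − tag-only)/(wild type − tag-only) for each independent experiment, and report the ratios with their uncertainty. Since epitope levels match, ratios consistently below one support the ordinary reading that the mutant is less often near ribosomes carrying phospho-rpS6.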